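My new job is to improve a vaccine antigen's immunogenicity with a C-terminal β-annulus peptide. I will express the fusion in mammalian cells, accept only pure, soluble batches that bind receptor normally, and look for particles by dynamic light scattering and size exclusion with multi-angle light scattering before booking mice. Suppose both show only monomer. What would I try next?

Misfolded antigen is the obvious fear, but normal receptor binding argues against it. What bothers me is making the real test conditional on a surrogate. Rules drawn from strong interactions tend to reject weak but useful ones. In drug-site mapping, demanding that a drug block labelling by its analogue can exclude real sites, possibly because both molecules fit together. My demand for particles could likewise make me write off a working peptide.

Such a fusion can look monomeric by both methods and still immunise much better, so I will keep it. I will compare its dissociation from immobilised receptor with unfused antigen's over fifteen minutes, repeating about six times because any slowing may be slight. Whatever that shows, I will immunise with both proteins at matched dose and adjuvant, and compare titres and neutralisation.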